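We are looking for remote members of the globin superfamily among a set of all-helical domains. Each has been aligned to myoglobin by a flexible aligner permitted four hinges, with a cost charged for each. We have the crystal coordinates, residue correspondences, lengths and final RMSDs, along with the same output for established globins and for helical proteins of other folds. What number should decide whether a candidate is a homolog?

Start with how a match arises. Almost any helix resembles another, so globins and decoys both supply well-fitting pieces. Globins additionally inherit the way those pieces pack.

Let L be the summed squared error when each piece is fitted independently. Requiring one common motion cannot improve the fit, so its error is L + P, where P ≥ 0 measures disagreement in packing. L tends to be small in both classes, whereas P tends to be large in decoys. The hinged RMSD, √(L/N), drops precisely that informative term. Charging for hinges does not put it back.

We therefore want √((L + P)/N). Retain the N correspondences, return to the crystal Cα coordinates, and subtract each matched set's centroid to obtain xᵢ and yᵢ. Take the singular value decomposition Σyᵢxᵢᵀ = USVᵀ, form R = V diag(1, 1, det(VUᵀ)) Uᵀ, and evaluate r = √(Σ‖xᵢ − Ryᵢ‖²/N) over every pair.

Short matches fit easily, so decide on r − mN, with low values favoring homology and the slope and cutoff trained on the labeled domains. Real hinge motion also raises P, so inspect candidates suspected of it.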